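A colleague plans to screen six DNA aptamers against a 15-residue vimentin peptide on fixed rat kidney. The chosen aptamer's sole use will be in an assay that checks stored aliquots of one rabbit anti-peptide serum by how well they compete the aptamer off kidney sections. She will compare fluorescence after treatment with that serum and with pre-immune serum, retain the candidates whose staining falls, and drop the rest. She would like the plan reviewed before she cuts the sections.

Dropping unblocked aptamers is a mistake when the question is whether they recognise their target. Polyclonal antibodies can leave an aptamer's site open even on a peptide of about 15 residues, and a true binder can go on staining, as happens with a PTEN peptide and rabbit antiserum in fixed mouse cerebellum. Someone developing a general stain should therefore keep such a candidate, test it on antibody-captured peptide, and follow up with competition, pull-down and ideally knockout tissue.

Here, however, the finished assay reads out competition by this very serum. An aptamer that the serum cannot compete off gives no readout, however faithfully it binds vimentin. Her screen measures the property she needs, and she can run it in the ordinary way.

1. Cut adjacent sections, fixed as they will be in the final assay, and allot replicates to each candidate.
2. Treat them with a sound aliquot of the antiserum or with equally diluted pre-immune serum, so that general effects of serum are not mistaken for competition.
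3. Apply each aptamer at its working concentration, using the timing and order of addition intended for the assay. Include sections without aptamer to measure background.
4. Wash all sections alike, image matching regions at the same exposure, and subtract background.
5. Divide the signal with antiserum by the signal with pre-immune serum. Favour candidates that start bright and show a large, repeatable drop.
6. Titrate the serum against the best candidate to find a range in which a weaker aliquot would give a visibly different reading.

Her records should describe the rejects as not competed by this serum, since the screen does not show that they bind the wrong protein. A bead assay on them would not alter her choice. The plan should go ahead as written, and the unblocked aptamers should be dropped.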